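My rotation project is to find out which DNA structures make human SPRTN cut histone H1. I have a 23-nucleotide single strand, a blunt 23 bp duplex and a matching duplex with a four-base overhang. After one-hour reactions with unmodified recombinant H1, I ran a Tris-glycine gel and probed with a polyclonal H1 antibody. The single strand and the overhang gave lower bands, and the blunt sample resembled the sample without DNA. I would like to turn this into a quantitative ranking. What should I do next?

Change how you detect H1 before ranking anything, and regard the blunt sample as undecided. Duplexes of this size can activate SPRTN, but the main product is a C-terminal peptide of about 2 kDa. Your blot is likely to miss it, while the other 90% or so of H1 still binds antibody and can blend into the uncut band. The fragments in your other lanes do not show that you could see so shallow a cut.

1. **Label the C-terminal tip.** Introduce one cysteine at the very end of H1 and couple Cy5 to it. This is the decisive step, because clipped H1 now loses its fluorescence.
2. **Remove leftover dye.** It could obscure the peptide you need to see.
3. **Collect a two-hour time course.** Use 2 µM SPRTN, 1 µM H1 and 2.7 µM oligonucleotide with 150 mM NaCl, pH 7.4, at 30°C. Take a zero sample and several early ones.
4. **Run controls.** Leave out DNA in one reaction and SPRTN in another. Use an inactive mutant to check for contaminating proteases, and purify both duplexes away from single strands.
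5. **Keep the smallest products.** Switch to Tris-Tricine, leave the front on the gel, and scan each complete lane before staining.
6. **Score activation.** Any product rising above the controls counts, even if it is only the bottom band. Verify that full-length signal drops correspondingly.
7. **Rank by initial rate.** Divide full-length fluorescence by the zero sample, fit F(t) = P + (1 − P)exp(−kt), with P as the plateau, and compare k(1 − P). Describe fragment sizes and autocleavage separately.

Expect the overhang to be fastest, the single strand to give some fragments above 5 kDa, and the blunt duplex to give mostly the small peptide. Your ranking will not automatically extend to other DNA lengths, circular DNA or different salt. Nor will the rates apply to polyubiquitinated substrates, which can be cut around a hundred times faster.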